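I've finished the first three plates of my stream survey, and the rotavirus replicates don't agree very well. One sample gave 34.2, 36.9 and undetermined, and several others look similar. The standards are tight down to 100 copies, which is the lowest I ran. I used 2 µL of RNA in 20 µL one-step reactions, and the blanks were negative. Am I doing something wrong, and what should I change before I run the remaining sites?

Probably not. That scatter is typical of a few copies per reaction, where chance decides what lands in each well. Your standards just don't reach that range.

1. Run standards at 50, 20, 10, 5 and 2 copies, with about ten replicates each. Similar scatter at similar Cts supports this explanation and shows your approximate detection limit.
2. Spike about 1,000 copies of control RNA into several extracts and water. A delay beyond one cycle suggests inhibition, so dilute fivefold or clean up. Since both cost copies, you could first try T4 gene 32 protein (25 ng/µL) with non-acetylated BSA (400 ng/µL) in the mix. It doesn't always help, so repeat the spike test.
3. If uninhibited, use 5 µL of RNA, keeping triplicates. Heat it with primers at 95°C for five minutes and chill before adding mix, since rotavirus is double-stranded.

Report samples like your example as detected but not quantifiable. If you need concentrations, process more water or elute in less.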